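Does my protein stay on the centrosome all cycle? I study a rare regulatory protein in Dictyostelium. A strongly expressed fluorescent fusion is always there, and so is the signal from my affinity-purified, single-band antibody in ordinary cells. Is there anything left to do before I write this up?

Yes, you still need to watch it at native expression. High levels can hold a transient protein at the centrosome, and a single band can conceal a cross-reacting permanent component. Both would look like continuous residence, so the match proves neither right.

Insert mNeonGreen into the endogenous gene, confirm that the cells behave normally, and film divisions with red tubulin to time the signal's arrival and loss. Fix a weak signal with tandem mNeonGreen, keeping the native promoter. Wherever you see nothing, write "not detectable," because a small pool could remain.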